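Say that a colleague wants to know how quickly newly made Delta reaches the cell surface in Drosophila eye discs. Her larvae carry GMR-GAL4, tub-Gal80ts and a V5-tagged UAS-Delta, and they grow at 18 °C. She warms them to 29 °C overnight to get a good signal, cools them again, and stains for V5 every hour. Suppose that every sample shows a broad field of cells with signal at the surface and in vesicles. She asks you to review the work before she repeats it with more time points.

More time points will not rescue this design. After a night of expression, the first sample already contains protein of many ages, so new arrivals at the surface cannot be told from earlier ones. The part to change is the length of the warming.

A pulse that seems too brief to show anything can leave isolated, antibody-detectable cells with the protein still in the endoplasmic reticulum (ER). Two hours does this for Notch under hh-GAL4 in wing discs, but that timing is not established for her driver or protein.

She should stain three sets of siblings for V5 and Calnexin, imaging the full cell height: unshifted, warmed for two hours, and warmed overnight. Signal in unshifted discs means a leak that must be fixed first. If all three are blank, she should check the genotype and antibody. If only the overnight set stains, she should try a longer pulse, and if labelled cells merge, a shorter one.

Once she has blank controls and scattered cells with ER puncta, she should return pulsed larvae to 18 °C and try fixing at 0, 1, 2 and 4 hours.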